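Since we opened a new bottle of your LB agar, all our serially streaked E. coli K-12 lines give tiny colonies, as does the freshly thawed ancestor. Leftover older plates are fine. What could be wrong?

The new medium or its preparation is almost certainly responsible, since the ancestor is affected and the old plates work. I would check these causes in order:

1. The product or recipe may differ. Compare the labels, because LB agars typically need 35 to 40 g/L, and using a broth recipe of 20 to 25 g/L gives weak, soft plates. Confirm that the bottle contains complete LB agar without antibiotics, and follow its stated amount.

2. That batch may have been prepared badly. Overheating, detergent residue, stray antibiotic or overdrying can all shrink colonies. Remake it in well-rinsed glassware with fresh purified water, autoclave for 15 minutes at 121°C, cool to about 50°C, and promptly pour 25 mL per plate.

3. The powder may be faulty. Look for caking or darkening, and check that the prepared medium is near pH 7. If a careful remake also fails, send us the lot number and plate photographs and request a replacement.

The quickest test is to prepare the new powder alongside another lot, using the same water and autoclave run. If you have no other lot, use 10 g tryptone, 5 g yeast extract, 15 g agar and your usual NaCl (10 g for Miller or 5 g for Lennox) per liter. Spread about 100 ancestor cells on each medium and on an old plate, then incubate overnight at 37°C. If only the new powder fails, the bottle is responsible. If both fresh batches fail, look at your water, glassware and autoclave. If all grow well, the original batch was a one-off.

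Meanwhile, pause the transfers and freeze each line from its last good plate in 15 to 20% glycerol. Resume from those stocks once the medium works, and record which passages you discarded, because poor plates change both selection and the number of generations per transfer.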